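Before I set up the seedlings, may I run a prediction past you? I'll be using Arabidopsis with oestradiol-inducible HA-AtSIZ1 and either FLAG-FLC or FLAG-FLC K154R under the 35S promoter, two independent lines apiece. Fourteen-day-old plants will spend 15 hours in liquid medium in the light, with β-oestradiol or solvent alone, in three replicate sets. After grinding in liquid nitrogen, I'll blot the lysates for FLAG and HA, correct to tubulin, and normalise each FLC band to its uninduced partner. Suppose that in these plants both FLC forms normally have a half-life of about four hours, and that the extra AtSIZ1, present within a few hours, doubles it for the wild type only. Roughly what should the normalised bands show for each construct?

Let's start with constant synthesis from 35S and first-order decay. Doubling the half-life doubles the eventual steady state, but we approach that level at the new, eight-hour half-life. If AtSIZ1 takes about three hours to appear, we have twelve hours, or one and a half half-lives. That closes about 65% of the gap between 1 and 2, giving roughly 1.65.

Now suppose we got a misleading answer even though HA induction and tubulin looked perfect. What could they have missed? One possibility is that stabilised FLC is sumoylated and runs above the band we measure. To erase the increase, about 40% of the induced pool would have to stay conjugated through extraction. Usually only a small fraction of a SUMO target is modified at once, and SUMO proteases tend to return it to the main band in ordinary lysates. So this is unlikely to hide the effect, and we can look higher up the FLAG blot for it.

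We could also be misled if synthesis changed during the incubation. Both partners share the liquid, light and solvent, so those effects should largely cancel. Oestradiol or AtSIZ1 would have to alter 35S-driven production substantially, which we have no particular reason to expect, and that should also show up in K154R. Differences in baseline expression between lines drop out when we normalise each to its own partner.

So, with each uninduced band set to 1, we should see wild-type FLAG-FLC at about 1.6 to 1.7 and K154R at about 1.0, in both lines of each. The wild type falls short of twofold simply because 15 hours isn't long enough to reach its new steady state.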